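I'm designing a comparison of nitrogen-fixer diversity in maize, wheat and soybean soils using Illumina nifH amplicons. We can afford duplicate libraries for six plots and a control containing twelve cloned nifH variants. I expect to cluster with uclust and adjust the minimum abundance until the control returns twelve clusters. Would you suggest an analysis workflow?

Filter lightly at first, and let the soil duplicates share in any decision to filter harder. Twelve plentiful clones say little about what a threshold does to scarce soil variants. In Illumina 16S work, QIIME 1 uclust with ChimeraSlayer can overcount a mock severalfold despite mild filtering, largely through the pipeline itself, while aggressive cutoffs can remove true members. Your control will show whether nifH suffers similar inflation.

Remove clusters with one or two reads, then those below 0.005% of all reads, treating this as a starting value borrowed from 16S. Confirm each clone by sequence. If you have several times twelve clusters, inspect the extras for chimeras and contamination, including reads from neighbouring libraries. Then try UPARSE or a denoiser and recount.

With the software fixed and crop identities masked, compare 0.001%, 0.005% and 0.02%. A setting is too high if it removes a clone, or sequences found in both duplicates that are not recognisable artefacts or contaminants. It is reasonable if it mainly removes one-off detections and the conclusions are stable.

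Report the crop differences that survive both the change of cutoff and rarefaction to equal depth.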